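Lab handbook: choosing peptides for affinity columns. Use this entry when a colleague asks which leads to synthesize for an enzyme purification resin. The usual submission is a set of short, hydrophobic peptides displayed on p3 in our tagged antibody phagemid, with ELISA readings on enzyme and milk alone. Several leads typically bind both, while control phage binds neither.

Ordering by target-to-milk ratio can discard good ligands, because peptide and long linker together can create background that control phage cannot reveal.

1. Reclone leads with only three alanines before p3, deleting tags and amber codon, to test the linker's contribution.
2. Titrate both formats and their peptide-free controls on enzyme and milk, matching virion concentrations so dose cannot explain differences.
3. Shortlist leads that retain binding without background. Evidence for this fix is thin, so judge each individually.
4. Confirm selectivity with synthetic peptide on resin, because rankings can reverse.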